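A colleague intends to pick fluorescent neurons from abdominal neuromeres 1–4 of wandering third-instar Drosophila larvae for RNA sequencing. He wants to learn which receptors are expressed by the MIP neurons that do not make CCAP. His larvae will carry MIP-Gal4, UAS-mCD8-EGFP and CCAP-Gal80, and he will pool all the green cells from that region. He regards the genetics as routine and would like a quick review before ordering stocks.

Order Burs-Gal80 or Pburs-Gal80 in place of CCAP-Gal80. In wandering larvae of the proposed genotype, the CCAP neurons of neuromeres 1–4 keep some EGFP. Anyone collecting every green cell risks adding them to the pool, and their receptor transcripts would then be credited to the wrong neurons. These cells co-express the bursicon genes, and a Gal80 line made from either gene shuts off their MIP-Gal4-driven label. The reason the lines differ is unsettled, but the choice doesn't depend on it.

Before any picking, fix some wandering larvae of the revised genotype together with larvae that have no Gal80, and stain their nerve cords for EGFP and MIP. In each of the four segments, the unwanted neurons should be green in the controls and show MIP alone when Gal80 is present. The cells to be sequenced should stay green.

Keep neuromeres 8–9 out of the dissected piece, since the CCAP/MIP cells there make no bursicon. With the bursicon line substituted and the staining confirmed, the collection should go ahead.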